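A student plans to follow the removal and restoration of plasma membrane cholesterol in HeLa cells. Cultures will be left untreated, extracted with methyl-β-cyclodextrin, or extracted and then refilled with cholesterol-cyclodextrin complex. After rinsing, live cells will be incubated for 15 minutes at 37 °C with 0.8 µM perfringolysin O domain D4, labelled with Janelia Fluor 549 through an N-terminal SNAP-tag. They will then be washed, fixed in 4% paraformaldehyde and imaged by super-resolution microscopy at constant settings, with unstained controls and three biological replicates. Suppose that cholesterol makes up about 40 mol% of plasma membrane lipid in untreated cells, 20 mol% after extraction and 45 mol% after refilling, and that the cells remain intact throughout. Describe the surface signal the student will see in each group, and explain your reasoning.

D4 binds accessible cholesterol in the outer leaflet, meaning the portion not tightly associated with sphingomyelin and other phospholipids. Binding therefore rises steeply above a threshold, roughly 30 to 35 mol% depending on lipid composition. Untreated cells at 40 mol% lie above this threshold, extracted cells at 20 mol% lie well below it, and refilled cells at 45 mol% lie further above it.

One concern is that the SNAP-tag and dye could alter what the probe recognizes. However, cholesterol recognition and membrane insertion use loops at the tip of D4, away from the N-terminus, which tolerates protein fusions. To change the pattern, the label would have to abolish binding, shift the threshold by many mol%, or cause substantial cholesterol-independent sticking. None is likely for a soluble tag carrying one dye, and sticking would show up in the extracted group.

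Some endocytosis may also occur during 15 minutes at 37 °C. This could add a few internal puncta but should leave most of the signal at the surface. D4 alone forms no pores, so it will not reach cytoplasmic membrane faces in intact cells.

The student should see clear, probably patchy surface fluorescence on untreated cells, a signal close to background after extraction, and restored fluorescence after refilling, probably brighter than in untreated cells. Halving the cholesterol removes far more than half the signal because the remaining cholesterol is largely inaccessible to D4.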